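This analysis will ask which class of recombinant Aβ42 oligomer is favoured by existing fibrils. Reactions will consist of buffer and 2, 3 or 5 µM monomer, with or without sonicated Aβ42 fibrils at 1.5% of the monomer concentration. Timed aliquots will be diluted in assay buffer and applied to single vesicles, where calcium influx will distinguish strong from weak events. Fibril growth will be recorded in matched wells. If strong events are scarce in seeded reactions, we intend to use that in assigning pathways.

Calcium influx reports oligomer activity, so an additive that silences oligomers can look like one that prevents them. The secondary-nucleation inhibitor Bri2 BRICHOS R221E does this to recombinant Aβ42, suppressing the strong population after it has formed. Our reactions contain only peptide and buffer. There is no inhibitor to carry into the assay, and we will analyse the seeded comparison in the usual way.

1. We will express each vesicle's influx relative to its maximum response and apply one fixed boundary between weak and strong events throughout.

2. We will calculate the fraction of vesicles in each class at each time and subtract the buffer background. Independent aggregation reactions will be the replicates.

3. We will normalise the fibril curves and find their midpoints. Because seeds accelerate aggregation, we will compare whole time courses. A single clock time could catch one reaction before its oligomer peak and another after it.

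4. We will fit each class together with fibril growth across all three concentrations. The model will include primary formation from monomer, secondary formation on fibril surfaces and oligomer loss. The primary term matters most, because secondary-dominated models miss the early strong signal of Aβ42.

5. We will estimate how seeding changes the size and share of each population, with confidence intervals. Seeded recombinant Aβ42 gives mostly weak events and few strong ones, so scarce strong events would be an expected outcome.

A class that is favoured by seeds and follows the fitted secondary rate will be described as behaving like a secondary product. A class that appears early and is disfavoured by seeds will be described as probably primary, with room for some contribution from fibrils. We will proceed with the reactions as designed and report both classes on that basis.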